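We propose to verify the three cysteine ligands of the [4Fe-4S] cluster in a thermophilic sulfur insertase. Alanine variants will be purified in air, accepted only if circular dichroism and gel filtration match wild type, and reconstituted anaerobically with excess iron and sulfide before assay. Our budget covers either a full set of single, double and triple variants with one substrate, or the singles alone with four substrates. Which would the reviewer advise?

Review: Misfolding is the usual objection to multiple substitutions, but your acceptance criteria address it. My concern is the reliance on a minimal change to abolish a function. Such changes commonly spare some capacity, which a procedure driven towards saturation can inflate. On colony blots, strongly secreting Pichia yeast can stain fully without induction, probably because modest leakage collects until the stain reaches its ceiling.

Here the spared capacity lies in two intact ligands, and excess iron and sulfide probably push their site towards full occupancy. The singles would understate each cysteine's importance, and extra substrates would provide no cluster-free reference.

I advise the full set. After reconstitution, this enzyme's single variants are nearly indistinguishable from wild type by absorbance and lose only about a third of their activity, so continued turnover does not exclude a ligand. Add an A410/A280 measurement directly after purification, keeping air exposure equal, when singles should give roughly half the wild-type value. Measure again after identical reconstitution and desalting. Base the assignment on deepening activity loss from singles through doubles to the triple, and use the reconstituted triple as your candidate cluster-free control.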